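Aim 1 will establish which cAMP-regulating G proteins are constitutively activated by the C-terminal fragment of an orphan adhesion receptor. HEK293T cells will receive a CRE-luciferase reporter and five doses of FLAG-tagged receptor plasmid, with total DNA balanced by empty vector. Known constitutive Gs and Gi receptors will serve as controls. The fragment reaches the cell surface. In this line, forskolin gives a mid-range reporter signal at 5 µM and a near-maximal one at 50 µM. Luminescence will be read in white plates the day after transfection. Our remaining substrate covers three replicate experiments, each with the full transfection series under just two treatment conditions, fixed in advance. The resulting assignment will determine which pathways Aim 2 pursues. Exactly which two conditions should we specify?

The reporter has to reveal both stimulation and inhibition of adenylyl cyclase with only two treatments. The natural pair is vehicle, to see Gs raise the signal, and 5 µM forskolin, to see Gi lower it. Forskolin at 50 µM is unattractive because a nearly saturated reporter would hide increases and blunt decreases.

If that natural pair sent Aim 2 in the wrong direction, what would have happened? Failed trafficking is unlikely because the fragment reaches the surface, and DNA load is balanced. The likelier explanation is that the fragment activates both Gs and Gi. Luminescence reports their net effect, so a dominant Gs response could raise the signal in both conditions and conceal Gi. Both control receptors would still behave perfectly.

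That possibility deserves weight, since adhesion receptors can couple to several G protein families, and the aim is to identify which ones are engaged. Separating opposing inputs requires removing one. Pertussis toxin uncouples Gi from receptors, and would also distinguish real inhibition from nonspecific suppression at high plasmid doses.

Making room for toxin means giving up the condition without forskolin. That seems affordable, because a mid-range signal can move either way, and forskolin generally enhances the cyclase response to Gs. Strong Gs activity might reach the ceiling, but the lower plasmid doses should remain informative. Toxin-insensitive Gz is a minor concern, given its low expected abundance in these cells.

I would specify 5 µM forskolin alone and 5 µM forskolin after overnight pertussis toxin at about 100 ng/mL, normalizing each series to its own empty-vector wells. A dose-dependent rise with toxin would support Gs, an upward shift of the normalized curve caused by toxin would support Gi, and both together would support dual coupling. My one check is that toxin abolishes suppression by the Gi control. I am fairly confident in this pair, although very weak coupling could escape detection.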